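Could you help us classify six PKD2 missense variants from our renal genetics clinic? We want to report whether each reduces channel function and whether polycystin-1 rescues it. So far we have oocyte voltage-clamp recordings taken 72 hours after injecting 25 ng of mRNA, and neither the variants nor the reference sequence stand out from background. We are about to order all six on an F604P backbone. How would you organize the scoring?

Hold that order, because scoring first requires a working wild-type reference. Reinject the reference and each variant at 90 ng and wait seven days. Through day 5, even normal channels can appear dead at this dose.

The schedule is not widely validated, so confirm that reference current exceeds age-matched water controls and falls with 1:1 dominant-negative D643K. Then compare background-subtracted currents within each batch, without added calcium.

Test rescue on the normal backbone too. Kappa-signal-peptide polycystin-1 enhances wild-type current but cuts F604P's inward current, so a real rescue could read as harm.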